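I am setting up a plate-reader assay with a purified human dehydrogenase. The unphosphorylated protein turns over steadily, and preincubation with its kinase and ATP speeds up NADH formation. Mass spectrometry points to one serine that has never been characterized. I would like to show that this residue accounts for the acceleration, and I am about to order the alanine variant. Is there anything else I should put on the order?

Add the glutamine variant, because an enzyme disabled by alanine would also ignore the kinase. At phospholipase D1 Ser-505, alanine reportedly destroys basal activity, while glutamine blocks phosphorylation and spares activity, so S505Q is the useful mutant. That lone precedent cannot predict your site, and neither can side-chain resemblance.

First assay equal amounts of each protein without kinase and calculate (mutant − blank)/(wild type − blank). Choose a variant near one, within replicate scatter, and only then test activation. If neither qualifies, these variants cannot isolate what the phosphate does.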